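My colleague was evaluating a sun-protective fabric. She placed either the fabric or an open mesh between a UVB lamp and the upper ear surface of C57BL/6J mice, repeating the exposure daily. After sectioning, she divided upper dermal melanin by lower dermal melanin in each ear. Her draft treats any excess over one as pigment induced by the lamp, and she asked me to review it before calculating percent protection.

Add a matched, sham-irradiated group before calculating protection. Both existing groups went under the lamp, and the underside of an irradiated ear does not represent normal skin. In these mice, its dermal melanin falls as the upper side darkens, with little change in the combined amount. Her ratio therefore inflates induction, possibly by different amounts under fabric and mesh.

She should run all three groups together and use common staining and thresholds. For each mouse, she needs average dermal melanin area per millimeter of ear length on the upper side, on the lower side and summed. Each group mean should be divided by its sham counterpart and given a confidence interval.

Provided the mesh group shows a clear gain, percent protection for the upper dermis is 100 × [1 − (fabric − sham)/(mesh − sham)], using upper-side means. She can claim to prevent net dermal accumulation only if the sum rises under mesh.

The underside effect is known from one laboratory and may vary with dose, so she should check it under both coverings.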